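A marker is only known to be specific among the things it was tested against. In fetal mouse gonads undergoing sex reversal, a staining rule for the ovary's granulosa cells also admits a separate, expanded population, inflating the count.

In stool from people with short bowel syndrome, genes taken to signal a bacterial bile acid pathway turn up even where its products are nearly absent. Other bacteria probably supply similar genes. In each case, an unfamiliar setting contains something else that passes the test.

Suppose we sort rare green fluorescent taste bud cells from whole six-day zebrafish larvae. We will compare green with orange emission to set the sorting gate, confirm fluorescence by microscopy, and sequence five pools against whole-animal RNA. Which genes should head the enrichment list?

Fluorescence is our identifying rule, applied across every organ, so anything else that glows could contribute supposed taste genes. Digestive cells may pass both checks, through natural fluorescence or faint reporter activity. The pancreas makes a few exclusive transcripts in enormous amounts, so even a small admixture can put its enzymes above true markers and genes induced by handling.

That outcome isn't inevitable, but read the list prepared for it. Annotate the leaders by organ, and flag any pancreatic block, along with genes that track it across pools. Let established taste markers show how deep to search, possibly past the hundredth entry. Confirm candidates by in situ hybridization, which locates their RNA in intact animals.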